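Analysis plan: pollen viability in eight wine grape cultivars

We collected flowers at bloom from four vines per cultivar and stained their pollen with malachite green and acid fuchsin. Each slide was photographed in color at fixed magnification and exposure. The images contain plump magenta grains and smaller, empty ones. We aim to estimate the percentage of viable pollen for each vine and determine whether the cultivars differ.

The red channel records every grain, whereas the green channel records stained cytoplasm, whether or not it lies inside a grain. In certain cultivars, viable grains carry small fuchsin-stained blobs, probably extruded cytoplasm, that register in green alone. A common size cutoff low enough for aborted grains can admit them. With f counted blobs per viable grain, the estimate is multiplied by 1 + f, which can create or conceal cultivar differences despite replication. The decisive step is therefore the fourth.

1. We will examine raw images of all eight cultivars for blobs.
2. We will split the channels, threshold red and green independently, then dilate, fill holes, erode and apply a watershed.
3. We will measure hand-classified aborted grains, viable grains and blobs across cultivars.
4. We will set the red minimum area below the smallest aborted grains, and the green minimum just below the viable grains of the smallest-grained cultivar. Aborted grains remain in the total because red counts them.
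5. We will leave other limits generous. Starting values are 60–800 pixels² in red, 100–800 pixels² in green and circularity of 0.40–1.00, with areas derived again for our optics.
6. We will count about 1,000 grains per sample, at roughly 30–280 per image, and compute 100 × summed green count / summed red count. Size alone will not determine viability.
7. We will use overlays to confirm that each green object is a whole grain also counted in red.
8. We will compare automatic and manual percentages within each cultivar, since pooling can hide bias. If blobs and viable grains overlap in size, we will count manually or test a rule requiring a matching red object.

The raised cutoff's benefit has not been measured separately, so we will run both green minimums and inspect the objects removed. Our conclusions will concern staining, which does not demonstrate germination.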